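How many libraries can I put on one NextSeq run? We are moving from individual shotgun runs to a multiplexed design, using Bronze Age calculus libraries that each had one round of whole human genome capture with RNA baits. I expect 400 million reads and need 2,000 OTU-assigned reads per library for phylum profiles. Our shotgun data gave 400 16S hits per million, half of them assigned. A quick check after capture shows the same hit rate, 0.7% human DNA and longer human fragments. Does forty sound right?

Forty could leave you with only about 1,000 assigned reads per library. Your calculation carries over the shotgun assignment rate, but capture can roughly halve it in calculus. None of your three checks rules this out, because none measures whether a 16S hit goes on to join an OTU. The cause of the loss is unknown.

Use assigned reads = N × p × r, where N is the captured 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. With p = 0.5 and a starting r of 0.5, you need 8,000 hits, or 20 million reads per library. That means twenty libraries per run.

Support for that factor comes from just one protocol. Put your quick check and the matching shotgun data through identical OTU picking to get your own value. Look at duplication too, since capture can raise it sharply and extra depth may return copies.

Afterward, set rarefaction depth from assigned counts. Phylum proportions should resemble the shotgun ones, but finer ranks need separate validation.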